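**Housing mice for Cryptosporidium shedding experiments**

Dexamethasone-immunosuppressed mice given *Cryptosporidium parvum* shed oocysts less often and in far lower numbers when housed singly than in groups. Expect roughly a third or more of isolated mice to shed nothing detectable on stained fecal smears, and counts to be several-fold to tens of times lower. Isolating mice to gain independent replicates can therefore leave controls with little for a treatment to reduce.

The cause is unknown. Social stress may worsen infection in groups, or cagemates may re-expose one another to oocysts.

When you need reliable shedding, house mice four per cage throughout. With 16 mg/l dexamethasone 21-phosphate disodium in the drinking water from arrival and an oral dose of 10,000–20,000 oocysts, nearly all grouped mice shed, although cagemates still vary widely. A workable way to get individual data is to collect pellets directly from each mouse, or place it in a 1-L plastic beaker for about 10 minutes. Sample repeatedly and average each animal's counts.

The cost is that cagemates are not independent, so you may need more mice. Randomize whole cages, with several per arm, and analyze cage means or include a random cage effect. Multiply the sample size for independent animals by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. In any infection model, take planning figures from controls housed as they will be in the experiment.

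The drop in counts holds in outbred and inbred mice, in both sexes and with more than one parasite isolate. It shouldn't be assumed at much larger inocula or in more susceptible hosts, such as genetically immunodeficient mice. In a similar model, default to equal-sized groups, since the extra animals cost less than a trial with failed controls.

Before switching to single housing, add six to eight singly housed infected controls to a run with at least three control cages of four. Randomize from one shipment, use one oocyst batch, and count blind through peak shedding. See whether the singles shed enough to reveal your target effect. If the result is borderline, keep groups and repeat.

Separate cages are right when the question requires excluding mouse-to-mouse transmission. They are also sound when your own singly housed controls reliably shed at the level you need and all arms are housed alike. Otherwise, house in fours and power the experiment by cage.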